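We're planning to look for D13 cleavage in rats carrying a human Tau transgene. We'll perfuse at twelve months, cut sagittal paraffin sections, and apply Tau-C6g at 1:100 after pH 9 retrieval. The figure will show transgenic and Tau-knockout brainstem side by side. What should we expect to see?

Your figure depends on an antibody binding only what it was raised against. Fixed tissue presents a great many other surfaces, and binding to any of them looks just like the real thing.

In mice, this protocol stains brain lacking the epitope, for reasons unknown. I suspect that both your panels will stain too, making cleavage seem more widespread than it is, but only your knockout sections can settle that for rats.

Don't take the staining as cleavage unless those sections are blank and preadsorption with cleaved Tau removes the transgenic signal. A denaturing blot is the better readout. Run 20 µg of each lysate beside recombinant human Tau, both intact and digested (200 ng with 330 ng of Caspase-6, at 37°C for one and four hours). A positive is a Tau-sized band absent from the knockout and intact-Tau lanes. Tau-C6g can fail to see cleaved Tau from brain, so an empty transgenic lane leaves the question open.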